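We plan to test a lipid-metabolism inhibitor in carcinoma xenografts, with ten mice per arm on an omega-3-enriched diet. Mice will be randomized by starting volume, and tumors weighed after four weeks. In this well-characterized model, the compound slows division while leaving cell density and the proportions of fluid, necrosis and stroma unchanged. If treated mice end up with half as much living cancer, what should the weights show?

Best answer: Unequal starting tumors would be most people's worry, but your randomization deals with that. I would look instead at using the weight of a mixed tissue to represent one cell population. The other ingredients register on the balance too, and if their share grows, they disguise that population's decline.

This apparently happens with ACOX1 inhibition in fish-oil-fed mice, where cancer cells can be lost while fluid and dead tissue maintain tumor size. Efficacy then has to come from non-necrotic, pan-keratin-positive cells across whole sections.

For that to distort a comparison, though, the arms must differ in composition, and yours don't. Living cancer makes up the same fraction of the weight in both, so the fraction cancels when you divide treated by control. Expect treated tumors to weigh about half as much, allowing for variation between mice, and compare the weights as planned.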